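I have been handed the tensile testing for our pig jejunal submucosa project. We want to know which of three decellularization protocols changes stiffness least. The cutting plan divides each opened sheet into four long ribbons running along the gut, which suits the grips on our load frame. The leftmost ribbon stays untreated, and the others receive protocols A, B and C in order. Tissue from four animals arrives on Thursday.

I need to change that plan. Smooth and wrinkled regions run alongside each other, so my ribbons could be different materials despite matching collagen content. A detergent may stiffen smooth tissue severalfold while barely affecting wrinkled tissue, making a protocol look gentle through position alone.

I will separate the regions by appearance and randomize coupons from each among all four groups. For each pig, I will subtract untreated stiffness within the same region and loading direction. Evidence for this effect is limited, so I will also compare regions under each protocol.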